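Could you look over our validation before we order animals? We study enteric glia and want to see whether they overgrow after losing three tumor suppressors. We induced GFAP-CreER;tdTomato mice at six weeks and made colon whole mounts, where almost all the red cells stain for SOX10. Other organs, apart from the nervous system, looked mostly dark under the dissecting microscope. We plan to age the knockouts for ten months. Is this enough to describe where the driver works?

I would check the vessels first. SOX10 cannot identify endothelium, and a dissecting microscope will miss rare labeled cells. GFAP-CreER can hit a little of the skin's endothelium, which is enough for angiosarcoma in almost all mice lacking Pten, Trp53 and Ptpn12 in those cells. The Pten/Trp53 pair alone gives no vascular warning. This is established for only one line, so test yours as follows.

1. Collect organs from mice given your regimen and from uninduced controls. Include mediastinum and head, paw and perianal skin, and section the dark tissues too.
2. Stain all of them for CD31, adding PROX1 to distinguish lymphatics.
3. Spend most of your effort finding skin vessels and then inspecting them for tdTomato. Verify hits in confocal stacks with ERG.
4. Calculate the labeled share of endothelium per site across several mice. Zero in 3,000 puts the 95% upper limit near 0.1%.

If you find labeling, co-stain CD31 with Cre and schedule checks for dark skin lesions. Your genes may prove harmless there, but low labeling cannot guarantee it.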